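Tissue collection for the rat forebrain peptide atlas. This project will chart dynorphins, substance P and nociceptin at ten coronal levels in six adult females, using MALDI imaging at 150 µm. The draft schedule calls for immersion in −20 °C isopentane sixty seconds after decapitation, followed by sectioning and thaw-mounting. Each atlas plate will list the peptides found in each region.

Plates made on that schedule would omit nociceptin and show many intact peptides at a half to a sixth of their heat-stabilized intensity. Collect as follows.

1. Ready the heat stabilizer before decapitation, since even prompt freezing leaves this deficit, probably through peptidase action after death.
2. Heat the fresh brain to 95 °C, starting at about one minute. This permanently denatures most enzymes, which freezing only suspends.
3. Accept slight compression or small voids, as images can still be usable at 150 µm.
4. Freeze the brain only after heating, and keep it at −80 °C.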